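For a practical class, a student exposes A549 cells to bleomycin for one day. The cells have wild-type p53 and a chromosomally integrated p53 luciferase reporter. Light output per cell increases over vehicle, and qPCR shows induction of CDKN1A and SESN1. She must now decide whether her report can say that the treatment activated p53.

Question 1. When can a reporter and target transcripts agree without p53 being responsible?

Answer. This can happen with intercalators that displace histones. Such drugs, doxorubicin among them, can turn on an integrated reporter in cells lacking p53, and at least one turns on natural targets too. The effect has not appeared consistently across laboratories, so anyone using an intercalator should test for it in matched p53-deficient cells.

Question 2. Does that concern apply to her treatment?

Answer. It does not. She used bleomycin, which cuts DNA while leaving nucleosomes in place. The breaks trigger damage signaling that stabilizes p53, and the histone loss that could confound both assays is absent. Indeed, bleomycin serves as a p53-dependent control when intercalators are tested.

Question 3. How should she complete her report?

Answer. She should proceed normally, dividing treated by vehicle luminescence per cell and calculating transcript changes against stable reference genes. After showing the variation among replicates, she can conclude that the results support p53 activation by bleomycin.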